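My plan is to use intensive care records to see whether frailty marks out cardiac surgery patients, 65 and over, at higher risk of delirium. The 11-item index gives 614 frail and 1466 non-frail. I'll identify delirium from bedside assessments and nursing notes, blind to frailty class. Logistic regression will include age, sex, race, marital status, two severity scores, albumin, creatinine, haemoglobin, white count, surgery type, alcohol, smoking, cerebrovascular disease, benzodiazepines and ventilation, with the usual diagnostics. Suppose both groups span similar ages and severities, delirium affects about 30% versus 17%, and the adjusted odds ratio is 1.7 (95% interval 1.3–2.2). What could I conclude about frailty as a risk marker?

An 11-item frailty index counts pre-existing deficits, mostly chronic illnesses together with functional dependence. Logistic regression then compares the odds of delirium between frail and non-frail patients who are alike on the other variables. Here there would be about 184 cases among the frail and 249 among the non-frail, and roughly 430 events are ample for a model with 20 to 25 coefficients. Similar age and severity ranges mean that the comparison needs little extrapolation, while blinding keeps frailty class from influencing my reading of the notes.

The crude odds ratio is (30/70)/(17/83), or about 2.1, so adjustment to 1.7 leaves most of the association standing. Might something unmeasured, such as mild cognitive impairment, account for the remainder? That would matter if I were claiming that frailty causes delirium. A marker only has to identify patients at higher risk, however, and it still does so if it partly reflects a vulnerable brain.

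I could therefore conclude that frailty marks a higher risk of delirium in these older cardiac surgery patients, beyond that indicated by age, illness severity and the other included factors. Frail patients have about 70% higher adjusted odds, with the data compatible with roughly 30% to 120% higher. Because delirium is common, the odds ratio exceeds the risk ratio, so I would also report the observed risks of 30% and 17%, or about 13 more cases per 100 frail patients.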